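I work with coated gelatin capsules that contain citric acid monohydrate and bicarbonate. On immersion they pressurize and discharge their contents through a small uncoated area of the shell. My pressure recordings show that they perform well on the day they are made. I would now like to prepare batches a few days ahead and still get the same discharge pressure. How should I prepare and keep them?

Take the moisture out of the surrounding air and leave the monohydrate as supplied. Drying the acid is tempting, but its water helps generate gas quickly. A soaking outlet seems to grow steadily weaker, so slower capsules can lose roughly 60% of their burst pressure. Mix, fill, seal and foil-pack at 15–19% relative humidity, then avoid refrigeration and desiccant. Expect comparable pressure, with later firing, for about three days. Evidence is sparse, so compare at least five stored capsules with five new ones. If constant timing demands dried acid too, protect body and outlet with an enteric coat while pressure builds in simulated gastric fluid.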